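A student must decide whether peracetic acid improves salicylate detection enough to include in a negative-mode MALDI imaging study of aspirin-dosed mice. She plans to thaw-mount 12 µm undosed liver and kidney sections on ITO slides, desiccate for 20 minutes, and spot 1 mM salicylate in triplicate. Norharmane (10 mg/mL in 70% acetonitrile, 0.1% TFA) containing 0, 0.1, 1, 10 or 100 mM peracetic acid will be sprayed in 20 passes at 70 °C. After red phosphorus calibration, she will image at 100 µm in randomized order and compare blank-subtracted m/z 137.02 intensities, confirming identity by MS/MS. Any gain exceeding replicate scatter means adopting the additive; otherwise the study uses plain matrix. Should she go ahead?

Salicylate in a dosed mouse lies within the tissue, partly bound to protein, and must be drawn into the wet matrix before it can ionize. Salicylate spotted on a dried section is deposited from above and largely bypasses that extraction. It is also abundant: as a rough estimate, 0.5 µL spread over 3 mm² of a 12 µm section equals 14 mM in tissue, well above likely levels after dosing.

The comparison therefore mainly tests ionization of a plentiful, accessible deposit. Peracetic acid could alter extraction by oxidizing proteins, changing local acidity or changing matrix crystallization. The size of a gain may thus differ in dosed organs, but identical spots still meet each tissue's salts and lipids and the crystals that form on it, which is adequate for a screen.

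A more basic question is whether a negative result at these concentrations would rule out a gain between them. Too little additive will do nothing, and too much may oxidize the matrix or spoil its crystals, so any benefit should rise and then fall. With tenfold steps, a peak only a few fold wide could go entirely unsampled.

Whether the peak is that narrow, and where it lies, cannot be worked out from principles and has had to be measured experimentally. Salicylate signal improves about twofold near 5 mM, whereas 1 mM has little effect and 10 mM already suppresses it. The response tracks how fine and uniform the crystals are on tissue, although the evidence is thin and the exact optimum uncertain. She therefore risks seeing no gain anywhere and discarding an additive that works.

She should make one change before going ahead: compare plain matrix with 2, 3.5, 5 and 7 mM peracetic acid, and decide from that series, taking the lower concentration if two give equal gains.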